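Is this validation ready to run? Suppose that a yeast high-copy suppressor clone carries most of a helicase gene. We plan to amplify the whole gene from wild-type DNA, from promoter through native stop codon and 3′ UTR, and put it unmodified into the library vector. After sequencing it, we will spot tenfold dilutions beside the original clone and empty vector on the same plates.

Differences between batches of medium won't trouble you, since the strains share plates. The incomplete library gene is more interesting, because a protein with extra residues can behave differently from the original. In fission yeast, a fluorescent tag on a wall-building enzyme partly repairs a division mutant's defects. Similarly, a vector-derived tail can create suppression, and a tagged subclone can seem to confirm it.

That false confirmation needs the validating construct to have an altered end too. Yours encodes the normal helicase and stops where it should, so any rescue it gives belongs to the normal gene.

Run it as written. Score the dilutions under permissive and restrictive conditions, and if the subclone rescues about as well as the library clone, report dosage suppression.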